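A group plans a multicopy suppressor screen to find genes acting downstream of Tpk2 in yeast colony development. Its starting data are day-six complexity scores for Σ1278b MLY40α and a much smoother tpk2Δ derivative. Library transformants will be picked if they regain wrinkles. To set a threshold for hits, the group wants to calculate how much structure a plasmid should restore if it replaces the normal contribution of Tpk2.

Start with what determines a haploid colony's score. Let W be the score of a MATa wild type. Let d be the loss from the deletion alone, r the loss from defective RIM15 alone, i the extra loss when both are present, and m the loss associated with MATα.

MLY40α carries the RIM15 nonsense allele 1216G>T, although its nominally congenic partner MLY41a does not. The existing scores are therefore approximately:

Parent = W − m − r

Knockout = W − m − r − d − i

Parent − knockout = d + i

The matched control cancels m and r, but it cannot cancel i. Because r is small, the parent looks healthy. For TPK2, as for MGA1, d is small and i is large. Most of the screen's apparent range thus comes from the interaction, and a plasmid could restore wrinkles simply by supplying RIM15.

The procedure follows from these equations.

1. Sequence RIM15 and remake the deletion in an intact parent such as MLY41a. This matters most, because the difference now estimates d alone.
2. Cross that knockout to a MATα rim15Δ strain of the same lineage with a different marker, and dissect tetrads.
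3. Collect several segregants of each of the four genotypes within each mating type, so that the modest m term cancels.
4. Grow them together on yeast extract and peptone agar with 0.5% glucose, and score them blind on day six.
5. Estimate i as the double mutant's loss minus the sum of the two single losses.
6. Restore RIM15 in the double mutant, which should bring back the mild tpk2Δ phenotype.

The evidence for synergy is qualitative, and ordinal scores make this arithmetic approximate. The stop allele is also typically milder than rim15Δ.

Base the threshold on d. If that is too small to see, the group can screen the double mutant, but must then determine which defect each hit suppresses.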